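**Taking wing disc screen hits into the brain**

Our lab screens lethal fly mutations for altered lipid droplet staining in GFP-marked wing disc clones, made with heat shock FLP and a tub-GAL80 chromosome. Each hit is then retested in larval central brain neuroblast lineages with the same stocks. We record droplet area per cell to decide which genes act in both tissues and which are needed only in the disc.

Confirm the genotype of every brain clone with a readout that does not depend on GAL4. Neuroblasts can shut down an intact GAL80 transgene and found green, heterozygous lineages, making a shared requirement look weaker in the brain.

1. Keep one channel for genotype. Stain for the gene product, or use a constitutive marker distal to the FRT on the GAL80 arm. True clones lose the marker, whereas silenced lineages keep it.
2. Dissect unshocked siblings and average their neuroblast clones over all lobes, even blank ones. Clean discs are no substitute, because this background is rare there.
3. Include heat-shocked larvae lacking FLP when possible, because leaky FLP can produce real recombinants in unshocked animals.
4. Match insertion, age, food, temperature and genetic background, so that the control rate applies to your cross. Use one GAL4 copy, since two raise background.
5. Call genotypes with the droplet channel hidden, because choosing clones by phenotype would build in the answer.
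6. Compare tissues using confirmed mutants, and log the failures so others can see how reliable the label was.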